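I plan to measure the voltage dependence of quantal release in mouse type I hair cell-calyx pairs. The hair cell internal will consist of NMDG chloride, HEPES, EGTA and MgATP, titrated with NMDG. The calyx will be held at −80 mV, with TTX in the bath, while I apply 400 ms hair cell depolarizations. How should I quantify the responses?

Escaping sodium spikes are the common worry in a clamped calyx, but your TTX deals with them.

You will be applying positive commands through a tip right beside the postsynaptic membrane, and an unsealed tip can drive its ions onto a nearby cell. With potassium internals, that is probably why seal failure produces graded, fast-plus-slow calyx currents resembling transmission. This particular artifact needs K+ in the presynaptic pipette, however, and your recipe has none.

Use the ordinary analysis. Detect synaptic events with a template, count them during each step, and subtract the spontaneous count from an equal baseline period. Average repeats within each pair, then plot evoked event rate against hair cell voltage.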